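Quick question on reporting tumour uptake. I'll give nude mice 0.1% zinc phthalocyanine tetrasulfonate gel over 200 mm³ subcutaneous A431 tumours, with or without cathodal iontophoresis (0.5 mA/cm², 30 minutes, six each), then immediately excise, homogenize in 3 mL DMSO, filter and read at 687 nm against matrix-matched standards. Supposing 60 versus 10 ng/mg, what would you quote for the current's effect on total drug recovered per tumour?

The tetrasulfonate is negatively charged, so the cathode drives it into the tissue. Homogenizing in DMSO then extracts the dye and largely breaks up its aggregates, and your matrix-matched standards convert absorbance at 687 nm into an amount. That gives an average over everything you excised.

Could most of it be sitting just under the skin? It could, and the homogenate wouldn't tell us. But a microgram at the upper edge adds as much to the total as a microgram in the centre. Depth would matter for a claim about distribution throughout the tumour, whereas you're asking about total recovery, which is what this measures.

So, taking tissue density as about 1 mg/mm³, each tumour weighs roughly 200 mg. At 60 ng/mg that gives about 12 µg with current, against about 2 µg at 10 ng/mg without it.

I'd quote **a sixfold increase in drug recovered, or roughly 10 µg more per tumour**, immediately after the 30-minute treatment. Use the actual tumour weights for the final figures, with a confidence interval from your six mice per group.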